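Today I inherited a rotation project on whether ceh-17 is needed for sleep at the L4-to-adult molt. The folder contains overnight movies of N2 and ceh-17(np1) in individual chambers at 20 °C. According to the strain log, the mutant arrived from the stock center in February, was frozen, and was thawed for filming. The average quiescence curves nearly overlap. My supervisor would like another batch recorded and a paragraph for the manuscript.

Another batch would only sharpen a comparison between two whole genetic backgrounds. This stock carries fln-2(ot611), and its near-normal total hides a deficit that emerges on outcrossing. The genetics has to come first.

1. I will sequence the ot611 site in the mutant, our N2 and the male stock. Males carrying the allele could put it straight back.
2. I will backcross repeatedly to verified N2, then confirm that the recovered line is homozygous for np1 and free of ot611. Since fln-2 is X-linked, sons of the stock hermaphrodites will all carry it after the first cross.
3. I will film N2, the February stock and the outcrossed line together, taking one frame every two seconds.
4. I will subtract consecutive images and call changes below 1% of body size quiescent. Quiescent runs longer than six seconds will be sleep bouts, and the remainder will be motion bouts. Chambers can induce sleep, so I need to check the settings on awake larvae as well as paralyzed worms.
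5. I will divide quiescent frames by all frames in ten-minute windows and tabulate lethargus length, bout durations and transitions. Activity outside lethargus will show whether there is a general movement defect.
6. I will model each sleep bout's duration from the preceding motion duration, genotype and their interaction, with worm as a random effect. Wild type sleeps longer after longer activity, and that response is impaired in both mutant backgrounds. I can start this on the old movies today.

I expect outcrossing to reveal shorter sleep bouts and longer motion bouts within a lethargus of unchanged length. That would indicate a modifier, although naming fln-2 would require adding ot611 back alone. Rescue would strengthen the link to ceh-17, while any ALA claim needs cell-specific work because SIA also expresses the gene.

Today's paragraph can say only that this stock had similar total quiescence.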